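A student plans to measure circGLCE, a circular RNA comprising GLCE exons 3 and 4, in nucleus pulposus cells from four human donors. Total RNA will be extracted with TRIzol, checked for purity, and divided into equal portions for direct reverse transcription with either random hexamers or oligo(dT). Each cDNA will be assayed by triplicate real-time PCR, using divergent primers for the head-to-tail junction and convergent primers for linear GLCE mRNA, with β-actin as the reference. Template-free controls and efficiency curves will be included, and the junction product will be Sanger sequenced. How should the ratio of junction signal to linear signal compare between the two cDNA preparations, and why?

The comparison turns on which molecules become cDNA. TRIzol recovers both circles and mRNA, and splitting one extract makes those losses equal. Hexamers then prime both forms, whereas oligo(dT) leaves most circles uncopied because they have no poly(A) tail. Internal A-rich stretches and self-priming should give only a small residual signal.

The junction could also come from rearranged DNA or a scrambled linear transcript, which sequencing would not distinguish. However, carried-over DNA would contribute equally to both preparations, and a scrambled mRNA would normally be polyadenylated, so either would erode the difference rather than create it. They would have to supply much of the junction signal to matter, which is unlikely across four donors.

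The linear measurement needs a little care too. Convergent primers within exons 3 and 4 would also count circles, and oligo(dT) cDNA can under-represent sequence far from the tail. Placing the amplicon downstream of exon 4 limits both effects.

You should expect a much higher junction-to-linear ratio with hexamers, roughly several-fold to tens-fold, because the junction signal collapses with oligo(dT) while the linear signal largely persists. β-actin cancels from this ratio. The result would support a non-polyadenylated RNA, as expected for a circle.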